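An absorbance peak near 412 nm announces that a TANGO2-family protein has bound heme. With oxidised heme it can take hours to emerge, so a prompt scan suggests no binding. A reducing agent brings it on sooner, possibly because the protein favours the reduced form.

Gene transfer into Impatiens buds has a similar catch. After the customary two or three days with Agrobacterium, the tissue seems resistant, whereas six or seven days give good transformation. Nobody knows why. The two systems need share no mechanism: each is capable, and each is written off if examined at the conventional time.

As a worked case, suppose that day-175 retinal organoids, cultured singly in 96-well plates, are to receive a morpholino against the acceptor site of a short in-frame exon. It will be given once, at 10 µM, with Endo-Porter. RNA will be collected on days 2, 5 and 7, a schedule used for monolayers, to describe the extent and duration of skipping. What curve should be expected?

Three harvests look thorough, but all fall within a period chosen for a quicker system, where delay cannot be told from inability. They are the equivalent of the prompt scan and the three-day culture. Expect low values, perhaps edging upward, with no peak and decline. Taken as the whole curve, they would make a useful oligo seem poor.

The protein can be hurried with a reductant, but the obvious way to hurry an organoid, more concentrated oligo, causes toxicity from about 25 µM. The remedy is closer to the plant's. In mature retinal organoids, skipping can keep climbing to about a third of transcripts at week four, and to over half if the dose is repeated weekly. Both figures rest on little evidence. Stay at 10 µM, add a weekly-dose arm, and extend harvests to days 14, 21 and 28, each with age-matched controls.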